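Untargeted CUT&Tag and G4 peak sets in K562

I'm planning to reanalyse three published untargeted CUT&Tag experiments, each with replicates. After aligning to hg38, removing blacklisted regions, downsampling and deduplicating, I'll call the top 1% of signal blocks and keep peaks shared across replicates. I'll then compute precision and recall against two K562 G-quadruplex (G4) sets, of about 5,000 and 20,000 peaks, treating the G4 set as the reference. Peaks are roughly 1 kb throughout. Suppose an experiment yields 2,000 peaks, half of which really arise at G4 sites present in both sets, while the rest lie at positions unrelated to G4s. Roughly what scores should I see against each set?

Precision is the fraction of CUT&Tag peaks that overlap a G4 peak, and recall is the fraction of G4 peaks recovered. With similar peak widths, matches should be approximately one to one. The 1,000 real matches therefore give 50% precision against either set, with recall of 1,000/5,000 or 1,000/20,000.

Chance overlap could add to these scores, particularly for the larger set. Two 1 kb peaks touch when their centres lie within about 1 kb, so each reference peak presents a target of roughly 2 kb. The smaller set thus covers about 10 Mb and the larger about 40 Mb. In roughly 3,000 Mb of usable genome, an unrelated peak has about a 0.3% or 1.3% chance of hitting one. The 1,000 unrelated peaks should contribute only about 3 or 13 extra matches. Raising precision by even five percentage points would take 100, so chance is far too small to change the picture.

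A related concern is that Tn5 favours open chromatin, where G4 peaks also concentrate. This matters when interpreting real data, because colocalization does not show that the G4 structure itself attracts the enzyme, and an accessibility-matched background would be needed for that claim. It does not alter this calculation, in which the remaining peaks are specified as unrelated to G4s.

The expected scores are about 50% precision and 20% recall against the 5,000-peak set, and about 50–51% precision and 5% recall against the 20,000-peak set. The fourfold difference in recall comes from the denominator and does not indicate weaker colocalization. With only 2,000 query peaks, recall could not much exceed 40% and 10%, respectively, even if every peak matched.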